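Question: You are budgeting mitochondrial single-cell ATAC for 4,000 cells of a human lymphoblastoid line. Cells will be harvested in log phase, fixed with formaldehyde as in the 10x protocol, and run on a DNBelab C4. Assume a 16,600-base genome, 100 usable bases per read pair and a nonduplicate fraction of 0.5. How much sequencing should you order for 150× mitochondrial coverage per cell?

Model answer: The calculation needs a mitochondrial fraction, and this preparation is being used away from its home platform. Yields need not transfer, since chemically altered DNA may amplify well in one system and badly in another.

Mapped pairs per cell equal 150 × 16,600 / (fraction × 100 × 0.5). Formaldehyde on C4 gives a fraction near 0.15, possibly because crosslinks interfere with droplet PCR. That demands about 330,000 pairs, so a budget assuming good recovery would fall far short.

Change the fixative before buying more reads. Ten minutes on ice in 1 mL of precooled absolute methanol should give about 0.6, with better transcription start site enrichment too. Provisionally budget 83,000 mapped pairs per cell, or 330 million overall, and finalize the order from a methanol-fixed pilot.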